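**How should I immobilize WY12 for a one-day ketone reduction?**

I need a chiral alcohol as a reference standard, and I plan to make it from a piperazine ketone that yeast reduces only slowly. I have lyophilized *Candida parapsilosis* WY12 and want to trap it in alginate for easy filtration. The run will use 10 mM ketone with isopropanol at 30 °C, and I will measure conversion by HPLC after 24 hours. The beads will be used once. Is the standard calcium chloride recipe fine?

**Best answer**

Gel them in zinc chloride. With WY12, fresh zinc beads take slow piperazine ketones roughly 10–30 percentage points further in a day than calcium beads do. People avoid zinc because they expect it to poison the yeast, but the gain is there even after a 12-hour cure.

Stir 0.8 g sodium alginate in 40 mL water at 50 °C for an hour. Cool, add 4.0 g lyophilized cells in 20 mL water, and stir for another hour. Drip into chilled 2% w/v zinc chloride to make 1.5–2.0 mm beads. Cure for 12 hours and wash three times with 100 mL of 50 mM Tris, pH 7.5. Shake 300 mg wet beads per mL in 25 mM Tris, pH 7.0, with your 10 mM ketone and 4% v/v isopropanol for 24 hours at 30 °C.

The benefit is known for a narrow range of these ketones, and the slowest may still convert poorly. Zinc beads also wear out sooner, which costs you nothing in one run. Unless your site strictly limits zinc in wastewater, make zinc beads and use them fresh.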